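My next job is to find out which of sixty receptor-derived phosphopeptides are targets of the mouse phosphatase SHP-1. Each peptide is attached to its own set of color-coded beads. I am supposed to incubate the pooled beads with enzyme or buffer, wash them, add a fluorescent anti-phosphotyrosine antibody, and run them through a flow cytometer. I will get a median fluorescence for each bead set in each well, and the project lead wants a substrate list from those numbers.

The cytometer will tell me how much antibody each bead carries. A drop won't establish that the peptide lost phosphate. On slide arrays, there is limited evidence that an inactive mutant of the phosphatase XopH may give hits, for unknown reasons. My beads rely on the same antibody readout, so I'll build in the corresponding controls.

First, I'll set up separately processed duplicate wells for buffer, active SHP-1 and a catalytic mutant, starting with each protein at 10 µg/mL for 2 hours. Hundreds of beads in one well share the same staining and washes, so they can't show me variation between wells.

Next, I'll work out 1 − (treated fluorescence / buffer fluorescence) for each peptide. A loss of at least 70% will count as a hit in every comparison, including one buffer well against the other.

If that buffer comparison produces hits, or my duplicates conflict, I'll improve staining and normalization before reading anything into the list. If only active SHP-1 produces hits, I can go straight to confirmation.

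If the mutant keeps producing hits, bound protein could be blocking the antibody. I'd try stripping before staining, with 6 M and then 3 M urea for 20 minutes each, provided the beads and peptide linkage tolerate it. Buffer beads would get identical washes. Signal coming back would indicate masking. Signal staying down would mean assaying the mutant preparation for product formation in solution.

Finally, I'll test free versions of the candidates at 0.5–50 µM, next to a known substrate and a non-hit picked at random. I'll stop samples at several times from 1 to 120 minutes with trifluoroacetic acid at 1% final concentration, then quantify the phosphorylated and dephosphorylated forms by HPLC. That measurement needs no masking control. Peptides that form product will go to the project lead as substrates, and the rest will stay off the list.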